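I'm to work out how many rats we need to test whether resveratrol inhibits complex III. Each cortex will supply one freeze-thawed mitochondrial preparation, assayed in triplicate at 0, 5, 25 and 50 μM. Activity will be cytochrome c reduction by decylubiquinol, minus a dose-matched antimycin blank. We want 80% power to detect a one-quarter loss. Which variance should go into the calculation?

The variance of net activity is the obvious choice, but that endpoint is one rate minus another, and my treatment could take part in the chemistry of both. A blocked reaction is a fair blank only while the background is indifferent to whether the enzyme runs. Something that competes for the substrates can spoil that, and replication merely makes the biased answer more precise.

Resveratrol is redox-active, and at our top dose it can lift the antimycin-insensitive rate without lowering the total, probably by a side route for electrons. If the total stayed at 100 while the blank went from 20 to 40, I'd have my one-quarter loss with no demonstration of inhibition. The evidence on doses is thin, so I can't assume where this begins.

The study must therefore be large enough to tell which rate moved. I'll pilot every dose, keeping the initial total and insensitive rates separate, and calculate each one's change from the same preparation's vehicle. The variances of those paired changes, across rats, will set the number. In particular, the confidence interval for the change in total must be narrow enough to distinguish no change from a fall that would explain the loss. A wide interval won't show that it held steady.

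The main figure will show total, insensitive and net rates against dose in the same absolute units. I'll also budget fresh tissue for oxygen consumption, since a side reaction could conceal real inhibition.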